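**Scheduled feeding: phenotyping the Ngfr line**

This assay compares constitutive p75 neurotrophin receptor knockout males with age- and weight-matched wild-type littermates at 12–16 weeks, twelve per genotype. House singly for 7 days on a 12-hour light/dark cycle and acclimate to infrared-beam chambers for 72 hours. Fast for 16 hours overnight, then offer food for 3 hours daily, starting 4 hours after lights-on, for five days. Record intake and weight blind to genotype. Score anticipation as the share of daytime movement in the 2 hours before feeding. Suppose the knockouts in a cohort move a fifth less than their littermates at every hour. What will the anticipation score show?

Infrared chambers count beam breaks as a mouse moves. Mice normally rest for much of the light phase, but when food arrives at a fixed daytime hour, they become active shortly beforehand over successive days. The anticipation score divides each animal's counts in that window, here 2 to 4 hours after lights-on, by its total daytime counts. It therefore measures how movement is distributed, and any factor applied equally to every hour cancels.

For example, a wild-type mouse with 400 of its 1,000 daytime counts in the window scores 40%. A knockout moving a fifth less at every hour records 320 of 800, which is also 40%.

Because the receptor influences neuronal survival during development, one might wonder whether lifelong loss has miswired the feeding circuits. That would matter when attributing a defect to the receptor's action in adults, which would require deleting it in adulthood. Here, however, the task is to describe the line, and the reduction is uniform. Whether it arose during development or later, it scales the numerator and denominator alike.

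The anticipation score will be the same in both genotypes, apart from ordinary variation between animals, and will rise in parallel as they learn the schedule. Report the 20% reduction in total movement separately, alongside intake and weight. These knockouts are less active overall, with food anticipation preserved by this measure.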